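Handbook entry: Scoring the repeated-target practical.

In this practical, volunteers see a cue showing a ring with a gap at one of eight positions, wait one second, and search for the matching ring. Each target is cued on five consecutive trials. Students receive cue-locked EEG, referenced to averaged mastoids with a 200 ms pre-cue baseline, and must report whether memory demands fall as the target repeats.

1. Check the cues. Object photographs can evoke a late frontocentral negativity whose shrinkage raises voltage and mimics growing effort. These cues are simple rings, so conventional late positive component (LPC) scoring applies.

2. View the average across repetitions, as usual, to locate the centroparietal positivity without selecting for an effect.

3. Take each volunteer's mean voltage there over 475–700 ms per presentation, because means resist noise better than peaks.

4. Test repetition with an ANOVA, Greenhouse–Geisser-corrected because sphericity may fail. Read a decline as reduced load or anticipated effort.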